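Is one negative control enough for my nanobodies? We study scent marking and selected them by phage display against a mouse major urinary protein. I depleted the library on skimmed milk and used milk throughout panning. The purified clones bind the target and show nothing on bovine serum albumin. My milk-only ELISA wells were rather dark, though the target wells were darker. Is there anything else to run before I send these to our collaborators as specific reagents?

Test purified bovine β-lactoglobulin first. It is abundant in milk and shares your target's lipocalin fold, despite low sequence identity. Depleting and panning in milk can leave clones that bind a milk homologue as tightly as the target, and albumin cannot reveal that. Your dark milk-only wells raise the suspicion without proving it.

Titrate β-lactoglobulin and your target over the same concentrations, with the same assay orientation and fitting model. Report Kd(β-lactoglobulin)/Kd(target) for every nanobody. A large ratio shows a preference for your target, while a ratio near one means no discrimination.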